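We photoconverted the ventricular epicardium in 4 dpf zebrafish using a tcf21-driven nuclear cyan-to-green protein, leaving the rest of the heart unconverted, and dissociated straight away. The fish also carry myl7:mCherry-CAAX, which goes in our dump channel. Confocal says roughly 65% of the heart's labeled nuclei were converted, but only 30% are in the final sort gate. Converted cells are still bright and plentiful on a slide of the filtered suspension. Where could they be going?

My best bet is your dump channel. At 4 dpf, some ventricular epicardial cells are weakly red in myl7:mCherry-CAAX fish. Others can come away with membrane fragments or whole cardiomyocytes attached. They look fine on a slide but fail the dump or singlet gate, while unconverted cells from the bulbus probably pass. Going from 65% to 30% means losing about three quarters of the converted cells relative to the rest, and dim mCherry may not explain it all.

Next, consider the fluorescence settings. Conversion reduces cyan, so a cyan parent gate can exclude your best converted cells. Accept cyan or green events, using 405 and 488 nm excitation respectively. Green can also spill into the dump, particularly if you read mCherry off the 488 nm laser, so use 561 nm and compensate with converted fish lacking mCherry. Less likely, conversion has damaged the cells, which can stay bright while taking up viability dye. In that case, reduce the conversion exposure.

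To tell these apart, plot green against mCherry in your existing files without gating, then follow the converted fraction through the scatter, singlet, viability and dump gates. Spillover gives a tight diagonal, whereas real mCherry gives variable red signal. Check whether the epicardium is dimly red in your own cross, using single optical sections of intact hearts. Sort some double positives onto a slide to distinguish single cells from those with red patches or partners. Also count converted and unconverted nuclei in the filtered suspension, because plentiful could still mean 30%. If it does, the loss is upstream, and I'd check the filter for undigested ventricle.

If the green, mCherry-dim events are single epicardial cells, keep them. Set the dump to remove only cardiomyocyte-bright events, or collect the dim cells separately, and check for myocardial RNA since doublets can slip through.

If attached myocardium is the cause, try another 5 to 10 minutes of digestion with gentle trituration. Include DNase, then wash into calcium-free buffer with 1% BSA and 1 to 2 mM EDTA. If that isn't enough, sort nuclei after confirming that they retain the label. Earlier sorts using these gates may also have underrepresented ventricular epicardium.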